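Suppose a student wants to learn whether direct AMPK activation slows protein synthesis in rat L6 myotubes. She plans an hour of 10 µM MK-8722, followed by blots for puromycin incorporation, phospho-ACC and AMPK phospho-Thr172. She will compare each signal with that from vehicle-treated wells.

**1. Should she keep that dose?**

No. In mouse C2C12 cells, an hour at 10 µM impairs respiration, whereas 1 µM does not. The L6 threshold is unknown, so she should stay low, since energy stress itself slows translation.

**2. How should she choose another?**

She should titrate around 1 µM with DMSO fixed, taking the lowest dose where phospho-ACC plateaus before phospho-Thr172 rises.

**3. What if both rise together?**

She should measure oxygen consumption at the dose needed. If it drops, she lowers the dose or switches activators. Otherwise, she provisionally proceeds with it.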